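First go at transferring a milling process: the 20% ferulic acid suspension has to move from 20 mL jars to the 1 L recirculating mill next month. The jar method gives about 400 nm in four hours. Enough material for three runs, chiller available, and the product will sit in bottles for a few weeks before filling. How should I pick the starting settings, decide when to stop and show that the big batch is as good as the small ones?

Keep the formulation, bead material and bead size the same, and transfer by following size against energy input, since the four hours won't carry over. Use run one to map the process, run two to confirm or adjust it, and run three to repeat the final settings.

Assuming zirconia beads of about 0.3 to 0.5 mm, start at 70 to 80% chamber fill and 8 to 10 m/s tip speed, within the manufacturer's limits. The screen gap should be a third to half the bead diameter. Predisperse thoroughly to avoid blockages, start slowly, stir the tank and pump one batch volume every few minutes. Set the chiller near 5 to 10 °C and keep the outlet below about 25 to 30 °C. Ferulic acid is sensitive to light and oxidation, so cover the tank, avoid drawing in air and match the jar pH, which also controls solubility.

In run one, sample at 5, 10, 20 and 30 minutes, then every 15 to 30, logging temperature, pressure and net kWh per kg of drug. Dilute sizing samples in filtered, drug-saturated vehicle so the particles don't dissolve. Stop when two successive samples meet the jar size and coarse tail. Going finer may speed crystal growth in storage. If size plateaus high, try more speed or smaller beads. If it rebounds or the slurry thickens, check temperature and stabiliser level. Later runs can stop at the same specific energy, confirmed by sizing.

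Set acceptance limits beforehand from three jar batches, for example mean size within 10 to 15%, comparable D90 and assay at 95 to 105%. Also compare impurities, pH, viscosity, dissolution, crystal form by XRPD and zirconium pickup. Require no needles longer than 2 µm in undiluted wet mounts at 200× and 500×, since DLS can miss sparse crystals and still read 400 nm.

The bottle hold may be the bigger risk, because ferulic acid is soluble enough to ripen, with fine particles dissolving to feed larger crystals, especially when warm. Start a jar batch on hold now, then store both scales in full amber bottles, refrigerated and at room temperature. Test fresh and weekly past your longest hold for needles, size, impurities and redispersibility, add microbial counts at the end, and remix before filling. If the jar batch grows needles, try gentler milling or more stabilising polymer in jars before spending a big run.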